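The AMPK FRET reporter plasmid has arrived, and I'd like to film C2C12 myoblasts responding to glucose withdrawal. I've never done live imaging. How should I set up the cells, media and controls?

I'd film ten minutes in glucose, 45 to 60 minutes without it, then 20 minutes after adding it back, so each cell is its own control. These settings assume a CFP/YFP reporter such as AMPKAR.

1. Seed about 50,000 to 80,000 cells per 35 mm dish with a number 1.5 glass bottom. Transfect the next day with about 1 µg plasmid and image 24 to 48 hours later. Keep them subconfluent so they don't differentiate.

2. Use DMEM without phenol red, glucose or pyruvate, with 2 to 4 mM glutamine. Add your usual glucose concentration to half, and matching mannitol to the rest. Any serum must be dialysed. Without stage CO2, use low-bicarbonate medium with 20 mM HEPES.

3. Warm the microscope and both media to 37°C, and let the cells settle in the glucose imaging medium for an hour. Temperature changes cause focus drift.

4. With a 20x or 40x objective, excite near 435 nm and collect CFP near 475 nm and FRET near 535 nm every minute. Start with dim light and 100 to 200 ms exposures, and use hardware autofocus. Choose moderately bright, well-spread cells.

5. Withdraw glucose with three gentle washes, or perfusion if available. Even 2% carryover from 25 mM leaves 0.5 mM. Practise on a spare dish, since nudging it loses your cells.

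6. Run a mock exchange with glucose medium to reveal handling and bleaching artefacts. End each film with 1 µM oligomycin plus 10 to 20 mM 2-deoxyglucose in glucose-free medium as a positive control. A non-phosphorylatable reporter, if available, checks specificity.

7. In Fiji, subtract background from each channel, divide FRET by CFP and normalise each cell to its baseline. Aim for 20 cells per condition on each of three days.

Try the positive control first, as even a full response may be only 10 to 30%. If that works but withdrawal doesn't, film longer or lower glutamine, and blot parallel dishes for phospho-ACC.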